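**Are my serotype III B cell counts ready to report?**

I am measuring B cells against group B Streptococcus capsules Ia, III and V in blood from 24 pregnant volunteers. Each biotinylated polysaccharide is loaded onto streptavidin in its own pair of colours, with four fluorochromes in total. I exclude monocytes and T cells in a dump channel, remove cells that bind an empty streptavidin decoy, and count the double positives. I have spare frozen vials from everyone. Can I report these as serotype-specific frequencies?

**Best answer:** Not yet. These capsules carry sialic acid, which apparently binds Siglec receptors on some B cells regardless of their specificity. Being B cells that bind the polysaccharide itself, they pass your dump, decoy and double-positive gates and can inflate counts.

Restain, adding 10 µg/mL unlabelled anti-Siglec-9 before the probes. Count only cells positive for their serotype's two colours and negative for both others, reporting cross-reactive cells separately. Evidence for the block is limited, so include an unblocked aliquot. Blocking should reduce multi-serotype binders while single-serotype populations persist.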